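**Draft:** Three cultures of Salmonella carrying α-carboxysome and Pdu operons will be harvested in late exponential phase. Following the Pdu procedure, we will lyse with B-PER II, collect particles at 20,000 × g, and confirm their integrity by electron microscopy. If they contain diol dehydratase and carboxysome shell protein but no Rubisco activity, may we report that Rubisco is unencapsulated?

**Comments:** This infers absence from the cell's particles after several fractions have gone down the sink. A workup can selectively lose its target, as when breaking staphylococci lowers recovery of their surface peptides, possibly through binding to discarded debris.

Your missing material could be fully loaded carboxysomes. For reasons unknown, each compartment's procedure recovers no detectable activity from the other, despite similar sizes. Shell proteins mix between them, so finding carboxysome shell protein doesn't show that you recovered carboxysomes. Amend the draft as follows.

1. Split each culture before lysis.
2. Run the Pdu and carboxysome procedures separately and unchanged.
3. Assay both enzymes in both preparations.
4. If Rubisco is still missing, search the lysate and discarded fractions before calling it unencapsulated.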